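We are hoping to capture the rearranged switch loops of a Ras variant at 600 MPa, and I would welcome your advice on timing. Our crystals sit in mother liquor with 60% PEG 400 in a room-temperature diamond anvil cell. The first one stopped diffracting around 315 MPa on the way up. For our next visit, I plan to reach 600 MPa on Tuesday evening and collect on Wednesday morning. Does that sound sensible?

Spend Tuesday night near 210 MPa instead, about two-thirds of the way to where you lost diffraction. Going straight through that point probably scrambles the lattice with mixed conformers, and you cannot rely on recovery afterwards.

Give a fresh crystal 12–16 hours at the lower pressure, and do not abandon it if its pattern dims. On Wednesday, confirm the pressure, step up to 600 MPa and collect once pressure and unit cell hold constant. The best conditions remain unknown, so bring spares to test a longer incubation or a different intermediate pressure.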